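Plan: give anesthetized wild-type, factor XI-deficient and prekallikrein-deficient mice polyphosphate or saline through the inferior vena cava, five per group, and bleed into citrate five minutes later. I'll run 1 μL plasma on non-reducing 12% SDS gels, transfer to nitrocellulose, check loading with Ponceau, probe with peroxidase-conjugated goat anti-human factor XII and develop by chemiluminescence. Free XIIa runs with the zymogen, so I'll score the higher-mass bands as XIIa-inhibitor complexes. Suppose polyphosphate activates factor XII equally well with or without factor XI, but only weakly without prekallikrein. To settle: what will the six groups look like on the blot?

The antibody was raised against human factor XII and is being used on mouse plasma, so it might also bind unrelated high-mass proteins. To mimic activation, though, such a band would have to appear within five minutes of polyphosphate and depend on prekallikrein. An ordinary cross-reacting plasma protein will be just as abundant after saline, and each genotype has its own saline group for comparison. Direct peroxidase conjugation also avoids a secondary antibody picking up mouse IgG. Any cross-reactivity should therefore be constant background that leaves the comparison intact.

All six groups should show a prominent factor XII band at roughly 80 kDa, containing zymogen and any free XIIa. The complexes, mainly with C1 inhibitor, will run near the top of a 12% gel.

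The three saline groups should look alike, with little or no complex above the shared background.

Wild-type mice given polyphosphate should show clear higher-mass complex bands. The 80 kDa band may weaken, but only if a substantial fraction is consumed.

Factor XI-deficient mice given polyphosphate should show the same complexes at about wild-type intensity, allowing for variation among the five animals.

Prekallikrein-deficient mice given polyphosphate should show only faint complexes, slightly above their saline controls and well below the other two treated groups, because they lack the reciprocal amplification that kallikrein provides.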